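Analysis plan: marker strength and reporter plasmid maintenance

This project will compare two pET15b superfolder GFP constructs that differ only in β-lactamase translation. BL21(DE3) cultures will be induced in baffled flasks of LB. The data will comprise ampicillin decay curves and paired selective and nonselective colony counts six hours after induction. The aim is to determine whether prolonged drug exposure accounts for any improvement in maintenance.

Both constructs will be induced with and without ampicillin, because decay curves cannot establish what preserves a plasmid. Retention will be selective counts divided by nonselective counts, using plates that fully recover each construct's carriers. The primary comparison will be the gain, weakened minus original, between the two media. In this system, the gain is essentially unchanged without ampicillin, although the weakened marker does prolong the drug's life. We will credit selection only if omitting ampicillin reduces the gain. Similar gains will be reported as independent of selection in the expression culture.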